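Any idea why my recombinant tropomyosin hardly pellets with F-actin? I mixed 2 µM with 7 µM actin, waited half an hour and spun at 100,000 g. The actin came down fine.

If it was made in E. coli, the likeliest reason is the missing N-terminal acetyl group. Tropomyosin needs end-to-end contacts to bind actin well, and unacetylated striated muscle alpha-tropomyosin barely binds at all. The usual fix is an N-terminal Ala-Ser extension that mimics acetylation, or coexpression with fission yeast NatB if you need the native terminus. Remove any N-terminal tag too, since tags and cleavage leftovers can disrupt the same contacts.

Many nonmuscle isoforms bind without acetylation, so for those I would check the buffer first. Try 20 mM imidazole at pH 7.0, 100 to 150 mM KCl, 5 mM MgCl2 and 1 mM DTT, since binding is sensitive to salt and magnesium. Clipped ends are another possibility, and an intact mass will reveal both truncation and acetylation status.

Your amounts and timing are reasonable, but 7 µM actin holds only about 1 µM of a long tropomyosin dimer. If your 2 µM refers to dimers, half will stay in the supernatant even at saturation, and the pellet band will be much fainter than actin.

Next, titrate 0.5 to 8 µM dimer, including controls without actin and, if available, tissue-purified tropomyosin. If that binds and yours doesn't, change the construct. If neither binds, revisit the buffer.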